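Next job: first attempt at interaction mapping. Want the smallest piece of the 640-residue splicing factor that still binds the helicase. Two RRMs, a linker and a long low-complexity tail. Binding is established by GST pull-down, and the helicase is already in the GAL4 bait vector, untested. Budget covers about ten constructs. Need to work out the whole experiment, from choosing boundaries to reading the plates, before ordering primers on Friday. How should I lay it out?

Make eight prey constructs in pGADT7 and save two for trimming the winner: full length, RRM1, RRM2, both RRMs, both RRMs plus linker, linker alone, linker plus tail, and tail alone. If the linker lies between the RRMs, the two linker combinations become RRM1 plus linker and linker plus RRM2. Boundaries come from AlphaFold and an orthologue alignment, leaving five to ten residues beyond each fold. Primers get common cloning ends, the right frame and a stop codon.

The bait needs testing now, against empty prey on -Leu/-Trp/-His with 0 to 20 mM 3-AT, to find the lowest dose that stops background. Full-length prey comes next, before you clone the rest. Patch 50 to 100 colonies individually, because real binding sometimes activates the reporters in only a small minority. If that fails, swap vectors, then fall back on mapping by GST pull-down.

For the panel, co-transform AH109, pairing every prey with helicase and with empty bait, alongside helicase with empty prey and a known positive pair. Patch separate colonies lightly on -Leu/-Trp, -Leu/-Trp/-His with 3-AT, and quadruple dropout with X-alpha-Gal, then score the fraction responding after three to five days at 30 °C. A few suffice for a positive if nearly all respond. Otherwise test 100, with equal numbers of controls, or more if full length rarely responded, since a missed binder misplaces your boundary.

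Only repeatable growth above the empty-vector controls counts, especially with that potentially sticky tail. A small fraction can qualify, and does not measure affinity. Negatives mean "not detected" and need an HA blot to show expression. The last two constructs trim the smallest positive from either end. Confirm the shortest binder by pull-down.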